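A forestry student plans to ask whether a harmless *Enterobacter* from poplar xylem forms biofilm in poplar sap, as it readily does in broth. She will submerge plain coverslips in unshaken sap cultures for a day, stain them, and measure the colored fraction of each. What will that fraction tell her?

Reading a low fraction as inability could blame the bacterium for the coverslip's shortcomings. Stained area comes from cells that grow and stay attached, plus background dye. To isolate the surface's contribution, hold sap constant, change the surface, and subtract background.

Coating glass with carboxymethyl cellulose–dopamine raises coverage roughly sixfold for one *Ralstonia* strain in tomato sap, though poplar bacteria need their own check. Before reporting a negative, she should therefore calculate, in sap, (coated − coated cell-free blank) − (bare − bare cell-free blank), and adopt coating if this shows a gain.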